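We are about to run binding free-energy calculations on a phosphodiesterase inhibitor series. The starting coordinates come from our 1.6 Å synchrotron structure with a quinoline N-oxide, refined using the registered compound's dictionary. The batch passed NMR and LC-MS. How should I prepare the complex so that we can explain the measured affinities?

Verify the oxygen's position before assigning parameters. Despite a clean batch, it can shift from nitrogen to carbon, possibly through irradiation, and your dictionary would conceal that. How often this happens is unknown.

Delete the ligand and nearby waters, calculate a simulated-annealing omit map, exclude a ring flip, and see where oxygen attaches. If it is on nitrogen, proceed. If it is on carbon, refine both isomers with separate restraints and deposit the supported one. A migrated oxygen's contacts cannot explain your N-oxide affinities. If the density is ambiguous, retain the N-oxide and flag that assumption.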